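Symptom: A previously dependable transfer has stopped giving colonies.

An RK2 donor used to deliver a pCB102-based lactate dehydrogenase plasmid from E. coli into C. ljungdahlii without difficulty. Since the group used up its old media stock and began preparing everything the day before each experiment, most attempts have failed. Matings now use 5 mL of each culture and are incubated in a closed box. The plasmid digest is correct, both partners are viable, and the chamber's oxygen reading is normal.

Likely cause: The old plates had lost water during storage, which favoured transfer. New agar in a closed box keeps the mating wet, so remaking the medium again will not help. Small cultures compound the problem, because transconjugants number only a few per million recipients.

Remedy: Make drying a specified step. Hold rich, antibiotic-free 1.5% agar plates unsealed and inverted at 37 °C for one to two days, or age them two weeks. A quick airing is unlikely to suffice. Ensure that they are anaerobic.

Pellet about 40 mL of each partner, with the recipient at OD600 0.2–0.3 and the donor at 0.2–0.5. Rinse the donor with anaerobic medium and spread both together in close to 100 µL. Incubate in the chamber, outside the box, for 12–20 hours at 37 °C, letting all the liquid disappear. Collect the cells and embed them in selective low-melting agarose.

Check: The best drying time is uncertain. Apply equal portions of one mixture to new and dried plates in triplicate, and standardise on the higher yield per recipient.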